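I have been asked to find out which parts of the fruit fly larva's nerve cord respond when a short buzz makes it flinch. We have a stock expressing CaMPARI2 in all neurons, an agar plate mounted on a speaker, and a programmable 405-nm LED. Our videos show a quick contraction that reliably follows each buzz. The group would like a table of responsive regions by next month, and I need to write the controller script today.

My first impulse is to flash as soon as the animal flinches, before the calcium drains away. But that assumes convertibility peaks immediately. For brief zebrafish escapes, CaMPARI2 works best with light starting around 500-750 ms after the stimulus, well after the movement. Starting at 250 ms gives a dimmer, less consistent map. If the protein's slow switching is partly responsible, flies should show a lag too. That explanation is untested, other labs have had mixed results, and I am changing species, so I must check the timing here.

1. I'll confirm green expression in the vibration-sensing chordotonal pathway and name its target regions as my benchmarks before seeing any red signal.
2. I'll measure irradiance at the agar, starting near 1.1 W/cm² and watching for heating.
3. I'll pilot onsets of 250, 500, 750 and 1,000 ms after the buzz, with about ten larvae apiece. This step matters most. The script's provisional default will be 750 ms.
4. Each animal will get about 100 pulses of 250 ms, totaling 25 s, because a few long exposures make noisier maps. Buzzes will come 45 s apart, though I still expect some habituation.
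5. Controls will get identical buzzes and light, with each flash finishing just as the buzz starts. Light alone would not match the gradual effects of repeated startling.
6. I'll compare flinch rates across timings, since fly larvae avoid violet light.
7. I'll align the cords to a template, take red over green as R, and tabulate log2(R / median control R) by region and animal.
8. I'll adopt the onset that enriches my benchmarks strongly and consistently, then run fresh larvae.

If the benchmarks look patchy, I'll reconsider the delay before raising the power. If the flashes themselves disrupt the behavior, I'll look into a light-free readout such as pERK staining.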